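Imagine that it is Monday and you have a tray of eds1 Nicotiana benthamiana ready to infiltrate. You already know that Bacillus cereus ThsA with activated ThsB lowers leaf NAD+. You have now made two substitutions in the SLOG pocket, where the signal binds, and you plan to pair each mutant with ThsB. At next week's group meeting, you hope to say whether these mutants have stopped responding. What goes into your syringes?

Above all, put each mutant in alone, next to wild type alone. That sensor seems to double as a brake, so your intended negative control may kill the leaf unaided. Include catalytically dead N112A, check that protein levels match, measure NAD+ around 40 hours, and look for death on days five to six. More depletion than wild type means autoactivity. Say "signal-blind" only if basal activity is not raised and active ThsB adds nothing. If NAD+ has bottomed out, lower expression before judging. We know this from one enzyme in one host, so always test yours.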